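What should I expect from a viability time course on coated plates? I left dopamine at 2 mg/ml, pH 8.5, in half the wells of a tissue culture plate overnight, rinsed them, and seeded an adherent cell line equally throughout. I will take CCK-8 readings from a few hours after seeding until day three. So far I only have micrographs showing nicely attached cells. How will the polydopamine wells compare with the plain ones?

A CCK-8 reading is cell number multiplied by activity per cell, and cell number depends first on attachment and later on division. Polydopamine alone can push these in opposite directions. Expect your coated wells to lead for roughly 12 hours, then fall below the plain wells over 24–72 hours.

Guessing that better grip means more growth fails because culture plastic already supports cells well. On a coating this substantial, they multiply more slowly while each stays about as active. The effect requires contact with the film, so the harmlessness of free polydopamine does not rule it out.

Seed no more than about 4,000 cells per well in a 96-well plate. Read at 6, 24, 48 and 72 hours, subtract matching cell-free blanks, and divide coated by uncoated at each time. Then divide each signal by a DNA-based cell count. A lower total with unchanged signal per cell means fewer cells, and EdU labeling can confirm slower division.

Findings differ between laboratories, so check the direction and size of the gap in a pilot.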